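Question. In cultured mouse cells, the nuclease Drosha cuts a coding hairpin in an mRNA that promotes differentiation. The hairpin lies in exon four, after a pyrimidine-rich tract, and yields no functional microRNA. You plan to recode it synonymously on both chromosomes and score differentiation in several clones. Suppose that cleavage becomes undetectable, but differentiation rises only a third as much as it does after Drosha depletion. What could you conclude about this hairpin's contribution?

Model answer. Loss of a microRNA would be the usual complication, but this hairpin makes none that functions. The weaker assumption is that a mutation shown to remove one activity has added nothing. Sequence that is neutral for the protein can still direct the handling of its RNA. If the edit opens another route of loss, the phenotype records the benefit minus that new cost.

Exon four has splice donors upstream, and recoding beside a pyrimidine tract could give one of them a new acceptor. In budding yeast, this kind of accident can reduce rescue, probably through spliceosome-mediated decay. That rests on a single gene, and in mouse cells it is a possibility to test, with any mis-spliced RNA perhaps meeting a different fate. The result would support a contribution from the hairpin, but one third could be an underestimate, and the remainder cannot yet be assigned to other Drosha targets.

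Fully blocking cleavage does not ensure full rescue when the edit may create a splice signal. Search the recoded exon for new acceptor motifs, then sequence RT-PCR products running from upstream exons to beyond the edit. Make an in-frame deletion of a few codons at the hairpin tip, confirming loss of cleavage and retention of protein function. If it rescues better, ask whether eliminating the implicated donor restores the recoded allele. As that donor serves normal splicing too, remove its intron cleanly, and do likewise in wild-type and deletion controls. Estimate the contribution only from an allele lacking new junctions.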